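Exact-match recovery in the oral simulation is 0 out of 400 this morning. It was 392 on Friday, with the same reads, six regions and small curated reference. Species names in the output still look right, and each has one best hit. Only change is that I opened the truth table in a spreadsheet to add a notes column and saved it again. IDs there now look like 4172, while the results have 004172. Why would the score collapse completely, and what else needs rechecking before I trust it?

The spreadsheet almost certainly read your IDs as numbers and stripped the leading zeros. Your scorer compares them as text, so 4172 no longer matches 004172. If every ID was padded, every comparison fails, while the species names stay right because the classification hasn't changed.

Restore Friday's truth table from version control or a backup, or regenerate it from the simulation inputs, keeping the edited copy for your notes. Then rerun only the scoring step on today's results. Getting 392 again, with the same eight misses, confirms the explanation. If there is no original, pad the IDs back to six characters, after checking in the reference that they are all meant to be six digits.

Before trusting a repaired file, check what else the save changed. Spreadsheets can turn names into dates, convert long IDs or those containing an E to scientific notation, and round small abundances on export. Sorting a single column can also separate IDs from their species. Confirm that you still have all 400 records, with no new blanks or duplicates, that each ID exists in the reference under the expected species, and that any abundances sum as they should. Do this in a script or text editor, since reopening the file in the spreadsheet can strip the zeros again.

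If the score is still zero with the IDs fixed, check whether the notes column shifted a field that the scorer reads by position. After that, look for a changed delimiter, Windows line endings or a byte order mark on the first header. If it recovers only partly, inspect the newly failing rows for commas or line breaks in your notes.

For next time, keep notes in a separate file joined by ID, and import IDs explicitly as text. Have the scorer stop with an error whenever a truth ID is missing from the reference, so a formatting problem can't pass as a result.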